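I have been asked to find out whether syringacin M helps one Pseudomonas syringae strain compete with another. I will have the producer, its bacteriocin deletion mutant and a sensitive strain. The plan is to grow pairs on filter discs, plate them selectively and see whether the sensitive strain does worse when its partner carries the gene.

Discs left on agar could hide real competition. With DC3000 against pv. lachrymans-8, suppression appears after drying and regrowth, while undried cultures miss it and SOS induction can too. For another pair, that is something to check. I'll mix the target 1:1 with producer and mutant separately, grow for 16 hours, dry the discs for 4 hours at 32.5% humidity, and regrow on fresh plates until hour 48, keeping undried controls. Since drying itself kills cells, I'll judge the bacteriocin by comparing target counts between the two mixtures within each treatment.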